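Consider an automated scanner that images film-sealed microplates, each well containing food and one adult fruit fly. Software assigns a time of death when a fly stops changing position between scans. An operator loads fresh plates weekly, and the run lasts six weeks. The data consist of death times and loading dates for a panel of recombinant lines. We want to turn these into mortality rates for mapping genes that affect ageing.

Every recorded death comes either from the fly's own decline or from its surroundings, and the scanner counts both alike. For small daily risks, we can write

observed risk ≈ A(line, age) + W(line, age, d),

where A is intrinsic mortality, W is housing mortality and d is days since transfer.

In sealed wells, droplets grow and merge as d increases, apparently causing accidents. Because susceptibility depends on the line, W does not cancel in comparisons, and mapping raw lifespans could identify genes for surviving wetness.

To approach A, we must shrink W. Enlarging the wells fails to do so and may harm old flies. We therefore cap d by moving every line into fresh 96-well plates every 2–3 days, with the food cooled and surface-dry before sealing.

The same expression supplies a check. Calculate

q(d) = deaths on day d / flies alive at the start of day d.

Ageing does not reset at transfer, so a repeated sawtooth in q suggests that W persists. Water's role is inferred and W may never reach zero, so compare against vials over all six weeks.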